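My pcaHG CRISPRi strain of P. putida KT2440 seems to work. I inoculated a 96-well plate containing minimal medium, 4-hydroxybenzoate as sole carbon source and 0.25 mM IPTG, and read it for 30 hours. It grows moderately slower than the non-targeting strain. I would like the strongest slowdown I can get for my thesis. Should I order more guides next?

Curves like yours arise when repression starts while cells are still adapting to their only food, which may let the least repressed cells populate the well. That explanation is unproven and the evidence is slim, but test timing before buying guides.

Repeat your condition alongside wells started without IPTG. Give those the same dose when log OD first becomes linear, provided log2(plateau OD / current OD), after blank subtraction, exceeds three. Those doublings dilute the existing dioxygenase. Compare the lowest sliding-window growth rates before substrate depletion. The later addition may be nearly twofold slower.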